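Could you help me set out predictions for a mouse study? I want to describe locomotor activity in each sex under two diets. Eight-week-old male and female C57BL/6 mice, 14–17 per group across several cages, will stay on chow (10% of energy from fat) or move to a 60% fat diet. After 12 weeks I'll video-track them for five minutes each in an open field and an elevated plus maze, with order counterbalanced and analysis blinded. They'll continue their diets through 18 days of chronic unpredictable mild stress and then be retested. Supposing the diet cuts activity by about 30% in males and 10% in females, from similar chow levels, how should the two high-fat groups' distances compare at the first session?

High-fat males should cover about 22% less distance than high-fat females at the first session. With similar chow baselines, males fall to 70% and females to 90% of the same value, and 70 divided by 90 is about 0.78. If chow mice travelled 20 metres in the open field, for example, you would expect roughly 14 metres for high-fat males and 18 for high-fat females. The same ratio should apply in the plus maze if the diet acts similarly there, although absolute distances will differ. Stress doesn't enter this prediction because it hasn't started yet.

The sexes may well gain different proportions of weight, and that could contribute to the gap. However, weight gain is a consequence of the diet, so it would be one route by which the diet reduces activity. It would matter if you claimed a sex difference independent of body weight, but it doesn't alter your description of how far each sex moves. Test the difference as a sex-by-diet interaction, accounting for cage.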